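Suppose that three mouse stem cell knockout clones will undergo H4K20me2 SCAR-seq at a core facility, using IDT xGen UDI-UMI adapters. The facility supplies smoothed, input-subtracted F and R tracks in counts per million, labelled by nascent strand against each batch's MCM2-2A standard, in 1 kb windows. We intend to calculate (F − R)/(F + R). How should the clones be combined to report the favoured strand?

Unequal library sizes need no further scaling, because the tracks are already in counts per million.

Combining directional measurements does raise a broader issue, since averaging cannot remove a reversal common to them all. These adapters are reported, without explanation, to sequence the nascent strand's complement. Raw read 1 counts would therefore need (R − F)/(R + F) and a known control to avoid confusing leading with lagging.

That confusion requires tracks still labelled by read orientation. Ours will be labelled by nascent strand and anchored to a known bias, so another flip would make them wrong.

Apply (F − R)/(F + R) to each clone, discarding windows where both strands fall below 0.3 counts per million. Average around initiation zones, then plot the three profiles with their mean. Report leading bias if they run from negative on the left to positive on the right, and lagging bias for the reverse.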